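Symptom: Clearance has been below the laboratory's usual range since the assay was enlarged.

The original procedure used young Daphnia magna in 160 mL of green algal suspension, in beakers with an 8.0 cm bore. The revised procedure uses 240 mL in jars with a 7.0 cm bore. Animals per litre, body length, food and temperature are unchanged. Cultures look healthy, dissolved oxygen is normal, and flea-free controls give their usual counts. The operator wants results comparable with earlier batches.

Choose a vessel that restores the original ratio of water depth to internal diameter. That ratio, r, was about 0.40 and is now about 0.89. For V in millilitres, the required diameter in centimetres is D = (4V/(πr))^(1/3), so 240 mL at r = 0.40 needs a 9.1 cm bore and about 3.7 cm of water.

Tall, narrow water columns reduce grazing even in healthy animals. They tend to rest longer and swim more slowly, and probably encounter fewer cells. Extra aeration or control corrections will not remove this effect. Simply copying the old depth also falls short, because widening at fixed depth generally raises clearance.

Verify the fix, since scaling by ratio is an inference and leaves the water slightly deeper. Run the original beakers, current jars and replacements together, with about six grazed vessels and six controls each. Use one batch of animals and algae, with equal stocking density and mixing. Adopt the replacement if its clearance agrees acceptably with the original. Flag existing jar results as a different geometry, and do not adjust them using swimming speed.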